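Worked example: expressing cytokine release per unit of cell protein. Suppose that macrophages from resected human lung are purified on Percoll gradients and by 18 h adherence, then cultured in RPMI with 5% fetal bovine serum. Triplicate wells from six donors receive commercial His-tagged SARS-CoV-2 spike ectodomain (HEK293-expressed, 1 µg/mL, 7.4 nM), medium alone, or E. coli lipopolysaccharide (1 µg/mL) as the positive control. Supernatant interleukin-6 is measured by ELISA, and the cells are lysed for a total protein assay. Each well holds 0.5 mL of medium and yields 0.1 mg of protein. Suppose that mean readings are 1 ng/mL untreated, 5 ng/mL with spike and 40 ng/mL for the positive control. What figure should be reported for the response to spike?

Let's follow the interleukin-6 from cell to number. The macrophages secrete it into 0.5 mL of medium. A little remains inside them, binds receptors or sticks to plastic, but we are measuring release, and serum limits adsorption. Those losses should be small and cannot plausibly create a fivefold difference. We therefore have 2.5 ng per well with spike, 0.5 ng untreated and 20 ng with lipopolysaccharide.

Now we follow the denominator. The medium holds roughly 1 mg of serum protein per well, so a leftover 10 µL would add about 0.02 mg to the lysate. An ordinary PBS rinse makes that negligible, and the 0.5 µg of spike is too little to matter. We can use 0.1 mg.

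Could endotoxin arriving with the spike have prompted the release? Macrophages are sensitive enough that tens to hundreds of picograms per millilitre could contribute, so the lot's endotoxin value matters when we assign a mechanism. HEK293 expression avoids the main bacterial source, however, and nothing here indicates contamination. Nor would it alter how much interleukin-6 this preparation released.

Dividing by 0.1 mg, we report 25 ng of interleukin-6 per mg of cell protein with spike, against 5 ng/mg untreated. That is a net increase of 20 ng/mg, or fivefold the baseline, with the positive control at 200 ng/mg.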